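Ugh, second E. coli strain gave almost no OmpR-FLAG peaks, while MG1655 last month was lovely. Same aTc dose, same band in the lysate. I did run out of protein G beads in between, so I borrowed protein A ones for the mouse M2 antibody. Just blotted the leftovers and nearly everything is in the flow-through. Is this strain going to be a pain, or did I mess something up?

It's almost certainly the beads, and your strain is probably fine. M2 is a mouse IgG1, which binds protein A poorly in ordinary IP buffers but binds protein G well. A normal lysate band with nearly everything in the flow-through fits that exactly.

1. Repeat with protein G beads, using the amounts that worked for MG1655. Around 2 to 5 µg of M2 with 25 to 50 µl of magnetic beads is typical. Anti-mouse IgG beads or directly coupled M2 beads also work if you can get those sooner.
2. Run MG1655 alongside, and blot the input, flow-through and eluate. OmpR runs close to the antibody light chain, so use directly conjugated anti-FLAG HRP or a rabbit anti-FLAG for detection.
3. Check enrichment at ompC or ompF against a negative region by qPCR before paying for libraries.

If you have flow-through left that was kept cold or frozen and never boiled, try adding protein G beads and a little fresh antibody, since your crosslinked complexes should still be in there. That's a quick confirmation, though I'd use fresh chromatin for the real comparison.

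Only if protein G captures the protein and enrichment stays poor would I look at the strain, starting with whether medium and osmolarity matched. Leave the protein A run out of your analysis.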